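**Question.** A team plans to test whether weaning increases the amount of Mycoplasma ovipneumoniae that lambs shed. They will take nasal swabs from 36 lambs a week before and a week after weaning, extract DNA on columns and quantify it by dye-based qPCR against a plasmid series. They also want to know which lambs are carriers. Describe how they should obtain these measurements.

**Model answer.** Extracts of variable cleanliness are being measured against a pure calibrator. Each microlitre adds both target and anything that impedes the enzyme, so more input can mean less signal. Rapid Nanopore library preparation reportedly suffers when extra DNA extract brings in too much elution buffer, possibly because of its azide.

Here the unwanted cargo comes from the nose. Loads will read low or zero, and if noses are runnier after weaning, a real increase could be concealed.

Sheep nasal extracts can inhibit so strongly that a 1:10 dilution detects several times more positives. Run each extract neat and at 1:10, checking melt peaks. Where the diluted well lags by clearly less than 3.3 cycles, or amplifies alone, take its estimate and multiply by ten. Check for remaining inhibition with a further dilution.

Even diluted nasal samples can miss most carriers. For that question, add nasopharyngeal swabs, which supply more target with less background DNA and inhibition, and test them at both strengths.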